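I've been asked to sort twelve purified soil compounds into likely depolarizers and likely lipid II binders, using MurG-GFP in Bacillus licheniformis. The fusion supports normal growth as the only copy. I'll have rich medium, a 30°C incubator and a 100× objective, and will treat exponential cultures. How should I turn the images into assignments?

A tag that cripples the enzyme would be the usual worry, but normal growth answers that.

What concerns me more is inferring a cause from where a marker ends up. If it follows a membrane domain, unrelated disturbances can pile it into similar patches.

In B. subtilis, MurG follows fluid domains, which depolarization clusters, probably through MreB. If this relative behaves likewise, equating patches with lipid II binding would put my depolarizers in the wrong pile.

So I'll score what lies outside the patches. In B. subtilis, valinomycin leaves MurG on the membrane with small foci beside the large ones, vancomycin removes the small ones, and nisin adds cytosolic fluorescence. I must first see whether those patterns hold here. I'll titrate all three to 50–70% growth inhibition without lysis, giving valinomycin and its control 300 mM KCl, and image at 10 and 30 minutes. If they separate, I'll score the unknowns on all three features, then test each provisional assignment with depolarization and MreB movement assays.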